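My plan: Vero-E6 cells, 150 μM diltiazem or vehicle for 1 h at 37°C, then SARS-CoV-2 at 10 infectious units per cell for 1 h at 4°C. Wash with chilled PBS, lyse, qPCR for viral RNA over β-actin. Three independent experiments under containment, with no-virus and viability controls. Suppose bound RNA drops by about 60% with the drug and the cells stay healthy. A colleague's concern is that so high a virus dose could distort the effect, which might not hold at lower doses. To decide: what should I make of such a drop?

At 4°C, virus binds to cells, but endocytosis, fusion and replication are essentially stopped. After washing, viral RNA over β-actin therefore measures attached virus per cell. Since the virus does not multiply, a generous inoculum is needed to get a signal well above background, and 10 infectious units per cell is an ordinary choice for this assay.

For my colleague's concern to change the reading, the fraction of binding lost would have to depend strongly on virus dose. Dose matters a great deal in growth assays, where repeated rounds of infection amplify differences or let a treated culture catch up, but neither happens during one cold hour. Below saturation, binding is roughly proportional to input in both groups, so less virus would lower both signals and leave their ratio about the same.

What if binding sites were approaching saturation? If diltiazem reduces the number of sites, binding should fall by about the same proportion at high and low doses. If it weakens binding, excess virus would partly overcome the effect. Any extra nonspecific sticking would also narrow the gap. The plausible distortions thus tend to understate inhibition, and they give no reason to expect a 60% drop to appear only at a high dose. I don't need a virus titration to interpret this result.

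Both groups receive the same inoculum and washes, β-actin corrects for the amount of cell material, and the no-virus wells define background. The viability controls show that the loss is not due to dying cells.

If the three experiments agree, I will take the drop at face value: pretreatment with 150 μM diltiazem reduces SARS-CoV-2 attachment to Vero-E6 cells by about 60%, to roughly 40% of the vehicle level.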